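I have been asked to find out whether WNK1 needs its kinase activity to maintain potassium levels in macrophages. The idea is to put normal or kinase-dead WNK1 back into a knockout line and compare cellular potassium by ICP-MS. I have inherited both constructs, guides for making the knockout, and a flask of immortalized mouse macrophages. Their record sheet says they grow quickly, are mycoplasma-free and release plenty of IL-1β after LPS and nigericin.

That nigericin response tells me these cells have a working NLRP3 inflammasome, which makes them a poor parent. My whole comparison rests on a true null, and removing WNK1 here would probably push cells into pyroptosis during cloning. If I settled for a surviving heterozygote, its remaining WNK1 could make the kinase-dead construct look functional.

Do I need the inflammasome to measure potassium? I do not, and leakage from dying cells would only confuse the readings. I will request an NLRP3-deficient line, although one missing ASC or caspase-1 would do equally well.

I will edit that line and pick about 35 clones, expecting around seven nulls. That yield is loosely established and the cause of loss is inferred, so I will revise my estimate after genotyping. Only clones that pass both sequencing and immunoblotting will receive normal WNK1, kinase-dead WNK1 or empty vector. Control clones will come from the same deficient parent.

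If anyone later wants cytokine data, I will need floxed CreERT2 cells, expanded first and deleted immediately before the assay.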